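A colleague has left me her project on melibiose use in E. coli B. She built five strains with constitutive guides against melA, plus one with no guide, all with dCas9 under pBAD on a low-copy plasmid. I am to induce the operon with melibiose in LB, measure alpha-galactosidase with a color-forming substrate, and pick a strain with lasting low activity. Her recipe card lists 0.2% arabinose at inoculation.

I should drop the arabinose and treat that as the main experiment. The mel operon responds to catabolite repression, so the extra sugar might lower the enzyme in all six strains. I could then mistake a useless guide for a good one. Adding arabinose to the control would expose the problem, but I would still have little signal to rank with.

Nor do I necessarily need more dCas9. What escapes from an uninduced pBAD promoter can knock gusA down by about two orders of magnitude. I have no such evidence for melA or this plasmid, so my first run has to settle it.

I'll grow all six with melibiose as the only added sugar, plus the guideless strain without it. I'll normalize initial rates to OD600 and express knockdown as the induced guideless rate over each guide's rate. A large induction that the best guides mostly abolish means I can choose my strain. Should none work well, I'll step up from a trace of arabinose, stopping before the guideless strain loses activity.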